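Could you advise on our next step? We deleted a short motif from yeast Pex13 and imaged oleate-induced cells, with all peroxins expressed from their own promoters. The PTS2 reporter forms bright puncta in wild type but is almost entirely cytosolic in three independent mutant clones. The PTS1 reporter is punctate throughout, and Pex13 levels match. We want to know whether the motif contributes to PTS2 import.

Most people would first compare peroxisome-to-cytosol fluorescence ratios in the existing images, and that is the right plan here. Lowering the recycled carrier Pex7 matters when a mutant looks normal, because spare carrier can hide a defect. Your mutant already leaves PTS2 cargo in the cytosol at native Pex7 levels, so depletion is unnecessary. Measure both reporters in each clone, compare them with wild type, and report that the deletion selectively impairs PTS2 import. These images do not establish which transport step fails.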